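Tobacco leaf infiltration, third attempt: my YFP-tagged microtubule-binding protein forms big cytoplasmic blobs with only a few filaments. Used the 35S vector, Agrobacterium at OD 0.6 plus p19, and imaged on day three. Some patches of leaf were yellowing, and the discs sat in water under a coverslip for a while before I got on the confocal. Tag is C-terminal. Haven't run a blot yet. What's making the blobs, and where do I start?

The blobs are most likely overexpression aggregates, since 35S, p19 and three days together give very high levels. The filaments suggest that the fusion can bind microtubules. I'd work through the causes in this order:

1. Lower the expression. Infiltrate at OD 0.05, 0.1 and 0.3 without p19, and image at 24, 36 and 48 hours. Filaments in dim cells and blobs in bright ones would confirm it. If needed, move to a UBQ10 or inducible promoter.

2. Rule out tissue stress, since yellowing and long spells under a coverslip can both disrupt microtubules. Cut green tissue at the microscope and image within ten minutes. Include an mCherry-TUA5 marker, also on its own: if that looks broken too, suspect handling. Check uninfiltrated leaf and yellow patches for autofluorescence.

3. Change the tag if blobs persist in dim, healthy cells. Try an N-terminal fusion with monomeric Venus, because ordinary YFP weakly dimerises and the C terminus may be needed for binding.

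Freeze spare discs for an anti-GFP blot to check for full-length protein, but don't wait on it. If both orientations still form puncta at low expression, the protein may need a partner or form real condensates, so try its native promoter in a stable line.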